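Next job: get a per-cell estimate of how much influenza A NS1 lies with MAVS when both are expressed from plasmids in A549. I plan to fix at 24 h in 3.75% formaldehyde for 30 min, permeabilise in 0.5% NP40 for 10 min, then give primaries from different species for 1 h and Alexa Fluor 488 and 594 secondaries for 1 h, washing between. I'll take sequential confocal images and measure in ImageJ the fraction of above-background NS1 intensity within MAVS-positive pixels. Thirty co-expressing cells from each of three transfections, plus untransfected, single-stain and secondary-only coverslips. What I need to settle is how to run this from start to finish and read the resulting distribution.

This measurement is a Manders coefficient, and plugins differ in how they threshold and report it. Could the software sway the answer? Only if I left it to choose the definition. Mine is already fixed as background-corrected NS1 intensity inside the MAVS mask divided by the cell's total, so any program given the same pixels and thresholds returns the same number. ImageJ is fine.

I'll fix, permeabilise, block and stain all coverslips together, adding a nuclear stain. Untransfected and secondary-only coverslips will set background, and single stains will confirm that the channels are separate. I'll image sequentially at about one Airy unit, with constant, unsaturated settings and a consistent rule for choosing planes.

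Next I'll select thirty co-expressing cells per transfection without regard to overlap, outline each including its nucleus, subtract background and apply one recorded threshold rule throughout. Each cell then gives a fraction between zero and one.

I'll plot all ninety values, coloured by transfection, and summarise the three transfection medians and their spread, with n equal to three. A value of 0.3 means that 30% of the NS1 signal in that section lies in MAVS-positive pixels. Nuclear NS1 will lower the fraction, while broad MAVS coverage will raise it. A tight distribution means cells behave alike, and a wide one means they vary. The result estimates shared location at confocal resolution, roughly 250 nm, without implying direct binding.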